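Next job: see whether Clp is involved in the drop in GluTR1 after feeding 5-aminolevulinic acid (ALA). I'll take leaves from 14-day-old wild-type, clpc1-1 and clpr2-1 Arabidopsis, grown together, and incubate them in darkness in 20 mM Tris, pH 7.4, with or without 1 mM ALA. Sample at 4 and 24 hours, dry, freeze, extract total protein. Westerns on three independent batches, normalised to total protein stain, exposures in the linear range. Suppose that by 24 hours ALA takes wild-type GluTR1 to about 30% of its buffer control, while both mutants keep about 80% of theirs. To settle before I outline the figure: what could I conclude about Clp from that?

Dividing by each genotype's buffer control accounts for darkness and detachment, but it does not cancel differences in starting abundance. Clp mutants can accumulate GluTR1, and losing 20% of a large pool could equal losing 70% of a small one. That would require about 3.5 times as much GluTR1 in the mutant controls, which the planned blots will reveal if genotypes are run together. Even then, degradation usually scales with substrate abundance, so equal absolute losses would suggest a saturated route rather than establish Clp independence.

The ratio also assumes that ALA delivers a comparable signal. Both mutants are pale and slow growing, and could take up ALA or convert it to heme differently. However, 1 mM ALA for 24 hours is a generous supply that bypasses the pathway's limiting step, so an almost absent response in both is the less likely explanation. Protochlorophyllide and heme measurements would check this.

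The result would support the conclusion that normal Clp function is needed for most of the ALA-induced decline in GluTR1, particularly since defects in the chaperone and the protease core agree. It would not establish that Clp directly cleaves GluTR1, or that the residual loss is Clp-independent, because both mutants retain some Clp activity. The figure should show protein-normalised levels alongside the percentages.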